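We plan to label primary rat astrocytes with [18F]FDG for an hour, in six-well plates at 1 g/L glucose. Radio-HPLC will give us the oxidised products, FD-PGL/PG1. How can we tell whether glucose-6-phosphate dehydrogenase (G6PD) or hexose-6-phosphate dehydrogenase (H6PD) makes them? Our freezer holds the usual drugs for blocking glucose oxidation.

Best answer: You are following an analogue, whereas those drugs were characterised on natural substrates. Inhibition may not survive that substitution, and a treated cell may also supply or clear molecules differently.

In cancer lines, the G6PD inhibitors DHEA and G6PDi-1 can raise FDG uptake and FD-PGL/PG1, although G6PD knockdown lowers that peak and H6PD knockdown barely moves it. If astrocytes behave likewise, drugs would make you wrongly dismiss G6PD. That is only a suspicion, and reports conflict even for cancer cells.

Since inhibition measured with glucose-6-phosphate can't give you even the direction for FDG, check it. Assay lysates with glucose-6-phosphate and FDG-6-phosphate separately (30 mM substrate, 0.6 mM NADP+, 340 nm), with and without drug. Then knock down each enzyme separately in intact astrocytes, label once immunoblots show depletion, and credit an enzyme only if losing it shrinks the peak.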